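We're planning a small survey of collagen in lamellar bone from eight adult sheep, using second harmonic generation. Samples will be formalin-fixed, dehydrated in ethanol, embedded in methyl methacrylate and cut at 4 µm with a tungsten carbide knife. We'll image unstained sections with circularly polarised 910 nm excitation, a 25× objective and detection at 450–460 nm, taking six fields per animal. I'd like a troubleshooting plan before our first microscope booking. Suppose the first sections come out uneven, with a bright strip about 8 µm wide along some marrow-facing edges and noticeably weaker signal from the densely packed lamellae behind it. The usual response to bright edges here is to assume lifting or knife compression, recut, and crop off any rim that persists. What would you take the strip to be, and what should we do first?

Lifting or compression is plausible, because bone and marrow-filled resin respond differently to the knife. However, compression should favour edges facing a particular way relative to the cut, and lifting should shift the focal plane. You describe neither, and a band of fairly consistent width on only some marrow surfaces suggests anatomy.

Could it be optical? Circular polarisation largely removes the dependence on fibre direction within the section plane. Fibres tilted out of that plane still give less signal, but this should produce alternating lamellae throughout the bone rather than a single surface strip. Attenuation through 4 µm is slight, and 8 µm is much wider than the focal spot. Fluorescence from lining cells is also a poor fit, since your narrow band around 455 nm strongly favours the harmonic.

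What matters more is that your preparation has no decalcification step, so it preserves the boundary between mineralised bone and osteoid. Osteoid is unmineralised collagen laid down in seams typically around 5 to 15 µm wide, and in an adult it covers only those surfaces that are forming bone. That matches the width, position and patchiness. Nor must the dense lamellae behind it be brighter. The signal depends on fibril order and local optical environment as well as collagen quantity, and mineralised and unmineralised matrix differ in how they dehydrate and take up resin.

I would therefore read the strip as probably osteoid, with more confidence in the anatomical match than in the reason for its brightness. Recutting would probably reproduce it, and cropping risks removing the newest collagen from your survey.

Before recutting or cropping anything, image a few strips without saturating them, then stain that same section with von Kossa and a counterstain and relocate the fields. If the strip matches an unmineralised seam ending at the mineral front, keep it and analyse osteoid and mineralised bone separately.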